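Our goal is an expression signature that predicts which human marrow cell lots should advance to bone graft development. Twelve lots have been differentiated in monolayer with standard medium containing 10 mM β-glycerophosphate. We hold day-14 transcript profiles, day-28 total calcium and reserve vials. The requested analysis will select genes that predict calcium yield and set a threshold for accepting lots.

A signature fitted now could reward phosphate release and precipitation. Hydrolysis of β-glycerophosphate varies by lot, culture age and feeding, and the liberated phosphate moves both marker genes and calcium yield.

Before modelling, we will reculture reserves with 3 mM sodium phosphate (pH 7.4) instead. Acid extracts will undergo colorimetric calcium and phosphate assays. Yields with molar ratios well under 1.63 will be flagged as probable precipitate, whatever infrared shows, and not scored as successes.

Because published experience is mixed, fitting will wait until spent-medium assays confirm comparable phosphate across lots.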